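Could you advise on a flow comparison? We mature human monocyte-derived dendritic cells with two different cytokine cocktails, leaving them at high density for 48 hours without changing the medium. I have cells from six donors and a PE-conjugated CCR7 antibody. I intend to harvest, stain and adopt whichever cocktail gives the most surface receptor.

Maturing dendritic cells secrete CCL19, which can occupy CCR7 and obstruct antibody binding. Your dimmer culture could simply be making more chemokine. The evidence concerns mouse clone 4B12 and is inconsistent across laboratories, so test your antibody first.

Incubate CCR7-positive cells from a ligand-poor source on ice with or without CCL19, then stain. If ligand makes no difference, proceed as planned.

If it lowers the signal, expose loaded cells to ice-cold 0.2 M acetic acid containing 0.5 M NaCl for 15–60 seconds. Pick the briefest treatment that recovers staining while sparing viability, lineage markers and CCR7 on unloaded cells.

Next, divide every donor's chilled harvest from both cocktails between that treatment and a mock wash. Quench at once with plenty of cold buffered medium, wash twice and stain alike, including viability dye and fluorescence-minus-one controls.

Compare background-subtracted medians both ways. If stripping lifts the dim culture to the washed bright one's level, occupancy probably produced the ranking. If the bright culture falls instead, suspect acid injury. A persistent difference supports choosing the brighter cocktail.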